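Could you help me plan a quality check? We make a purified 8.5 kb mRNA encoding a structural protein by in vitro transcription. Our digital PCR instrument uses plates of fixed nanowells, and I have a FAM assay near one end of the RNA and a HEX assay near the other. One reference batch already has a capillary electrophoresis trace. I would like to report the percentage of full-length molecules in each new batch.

Load the RNA itself with a one-step mix, so that reverse transcription happens after partitioning. Making cDNA beforehand with hexamers or oligo(dT) can disconnect the ends, costing half or more of your intact count at this length.

Handle the RNA cold and gently, dilute until under 20% of wells are positive, and run both assays together. Let a, b and z be the fractions of wells negative for the 5′ assay, the 3′ assay and both. Linked molecules per well, corrected for chance sharing, are L = ln[z/(ab)]. Report L/(−ln b), the intact share of molecules retaining the 3′ region, and confirm it at another dilution.

Run your reference batch first. In droplets, this approach can come close to electrophoresis at about 9 kb, but your plates need their own check. Both one-step and two-step workflows can undercount intact RNA, and results vary between labs for unknown reasons.

If you later study overlapping cellular transcripts under about 3 kb, partition cDNA made with SuperScript IV and one gene-specific 3′ primer.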